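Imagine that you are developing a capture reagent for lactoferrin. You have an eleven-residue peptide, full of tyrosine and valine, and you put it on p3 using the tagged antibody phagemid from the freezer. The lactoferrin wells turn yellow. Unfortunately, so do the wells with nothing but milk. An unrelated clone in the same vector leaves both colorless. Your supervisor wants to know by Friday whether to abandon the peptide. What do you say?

A phage ELISA reports on the whole fusion, including whatever connects your peptide to p3. In an antibody vector, that is often some 25 residues of tags and spacers. A selective hydrophobic peptide can stick to blocked wells in that company. Your unrelated clone cannot exclude this, because it lacks the combination, and adding decoy proteins leaves the fusion unchanged.

So ask for time to make one more construct. Use inverse PCR to take out the tags and amber codon, leaving three alanines between your peptide and p3. Your anti-phage antibody will still work. Now dilute old and new phage side by side, at matched virion concentrations, on lactoferrin and on milk alone. Include each vector without peptide.

Does background fall while target binding holds? Keep the peptide and the short vector. Does background stay? Look at plastic and blocker binding. Only if target binding disappears should you lengthen the spacer. We have little evidence on how general this is, and the mechanism is unknown, which is why you run both versions.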